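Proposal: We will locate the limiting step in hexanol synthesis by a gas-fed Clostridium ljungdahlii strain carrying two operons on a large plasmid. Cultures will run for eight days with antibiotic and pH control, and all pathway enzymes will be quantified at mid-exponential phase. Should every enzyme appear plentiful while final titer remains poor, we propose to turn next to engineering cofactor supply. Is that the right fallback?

Review: The fallback treats an explanation as eliminated for the entire run because it was absent near the beginning. A component can be ample when inspected and run short later, and an outcome totalled at the end reflects both periods.

In this proposal the inspection is the exponential harvest, and the outcome is eight days of hexanol production. The harvest may overstate how much enzyme the cells have for much of that time. You could spend months on cofactors when the pathway itself is dwindling.

In gas-fed clostridia, plasmid-borne pathway abundance can drop substantially by stationary phase despite selection, even when it starts level with an integrated copy that goes on to rise. Support for this is still narrow, and neither the cause nor an effect on titer is proven, but it is cheap to examine.

Please make the next step a paired harvest, in early exponential phase and just as density levels off, with gas still supplied. Use triplicates, sum the enzymes for each operon, and divide late values by early ones. If the ratio is clearly below one, test for plasmid loss and deletions, and consider comparing an integrated version. If only one harvest can be funded, move the original one to early stationary phase.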